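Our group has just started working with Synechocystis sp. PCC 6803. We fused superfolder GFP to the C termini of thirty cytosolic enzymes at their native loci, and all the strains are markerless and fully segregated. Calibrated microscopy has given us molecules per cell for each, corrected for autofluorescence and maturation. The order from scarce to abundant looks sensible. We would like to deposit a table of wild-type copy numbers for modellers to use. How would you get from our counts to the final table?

First measure how much tagging changed each protein's abundance. A clean fusion can be scarcer than the native protein, which neither calibration nor a sensible ranking will reveal. In Synechococcus elongatus, C-terminal mNeonGreen-3xFLAG is provisionally expected to cost about half the protein. That rests on limited evidence, and your species and tag both differ, so you need your own factor.

1. Choose several unrelated enzymes. Grow their tagged strains alongside wild type, with about four replicates each.

2. Analyse whole-cell lysates by mass spectrometry, using native peptides common to both forms. Normalize to the bulk proteome, since binding partners may drop too.

3. Calculate r as tagged abundance divided by wild-type abundance, then divide the microscopy count by r.

4. Apply one factor to all thirty only if the ratios agree. Otherwise, measure them individually, as you should for any fusion that mislocalizes or alters cell shape.

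5. Blot for free GFP, and check the ratios of your final values to any absolute measurements from comparable untagged cells.

Label any uncorrected entries as fusion counts.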